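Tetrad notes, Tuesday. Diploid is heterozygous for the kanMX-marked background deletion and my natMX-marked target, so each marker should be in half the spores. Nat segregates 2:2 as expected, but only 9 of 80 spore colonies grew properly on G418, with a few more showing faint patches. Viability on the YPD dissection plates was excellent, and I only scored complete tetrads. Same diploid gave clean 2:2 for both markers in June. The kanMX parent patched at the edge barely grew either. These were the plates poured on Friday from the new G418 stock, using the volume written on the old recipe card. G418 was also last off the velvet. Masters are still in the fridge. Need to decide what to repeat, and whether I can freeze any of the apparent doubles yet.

Friday's G418 plates are most likely too strong. The kanMX parent barely grew, and this diploid segregated cleanly in June, so 9 of 80 instead of 40 points to the selection. The old volume probably doesn't suit the new stock's concentration or potency. Being last off the velvet could have contributed, but can't explain the parent if I patched it by hand. I only need to repeat the G418 scoring, with no new dissection.

1. Today I'll check the new stock's concentration, including active versus total weight, and work out what went into Friday's plates. That batch gets set aside and the card gets rewritten as a final concentration.
2. I'll pour YPD with 200 µg/ml G418, added at about 55 degrees, and borrow a known good plate if possible.
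3. I'll replicate the masters to fresh YPD, grow them overnight, then print with a clean velvet onto G418 first, nat next and YPD last to confirm transfer. Both parents and the diploid go on every plate, with scoring after one and two days at 30 degrees.
4. Alongside, I'll streak both parents directly on a Friday plate and a new one. If the kanMX parent fails only on Friday's, it was the batch. If it grows on both, it was transfer.

If it fails on both, I'll test 50, 100 and 200 µg/ml with freshly revived parents, and use the dose that stops the nat parent while letting the kanMX parent grow. Failing that, I can score by junction PCR while I replace the stock.

I can freeze the strongly growing apparent doubles now as provisional, since harsh selection should mainly give false negatives. I'll take them from the YPD masters into 15% glycerol, labelled by tetrad and spore. Faint patches stay unscored and the masters stay in the fridge. For final stocks, I want two or three streak-purified doubles from different tetrads, with both markers 2:2 and both deletions confirmed by PCR.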